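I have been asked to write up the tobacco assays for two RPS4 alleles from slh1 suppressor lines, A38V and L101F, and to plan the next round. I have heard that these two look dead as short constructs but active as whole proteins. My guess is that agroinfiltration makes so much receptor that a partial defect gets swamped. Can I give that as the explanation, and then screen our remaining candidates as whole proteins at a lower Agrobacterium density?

I can't do either on this evidence. The behavior itself is solid. In tobacco, both substitutions stop the isolated TIR domain from killing cells, while the full-length mutants still give death with RRS1-SLH1, or with RRS1-R plus AvrRps4 or PopP2. Accumulation is essentially unchanged in both formats.

My explanation is the unproven part. Transient expression might hide a defect, but the free domain might also trigger defense differently from the assembled pair. Diluting the bacteria could therefore leave me missing the same alleles, and full-length testing alone can overlook about a third of suppressor-derived TIR substitutions in RPS4.

What does catch them is the fragment. I need each TIR candidate in GFP-tagged residues 1–250, infiltrated without partner or effector beside the wild-type fragment, as well as in the full-length pair. Blots go on day two and scoring on day three.

I will write that A38V and L101F abolish autoactivity of the isolated domain and that the reason for the discrepancy is unresolved. Claims that they cause suppression will wait for crosses, and I will order both sets of constructs for the next round.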